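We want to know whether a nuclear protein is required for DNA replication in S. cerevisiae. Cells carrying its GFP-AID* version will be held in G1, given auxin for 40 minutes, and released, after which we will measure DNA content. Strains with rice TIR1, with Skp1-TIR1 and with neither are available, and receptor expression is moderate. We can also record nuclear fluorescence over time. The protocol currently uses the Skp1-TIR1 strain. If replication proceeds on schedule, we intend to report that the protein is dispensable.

First establish how much protein remains at release, starting with plain TIR1. In budding yeast, the Skp1 fusion can degrade targets more slowly, so normal replication could merely reflect leftover protein.

Let protein be made at rate s and removed with rate constant d. Without a receptor, its steady level is s/d. A receptor adds basal removal b, giving s/(d + b). With background-subtracted fluorescence F, the fraction lost beforehand is therefore b/(d + b) = 1 − F(receptor)/F(no receptor).

Auxin raises total removal to k, so F(t)/F(0) = r + (1 − r)exp(−kt), where r = (d + b)/k.

Assembly arguments cannot supply b or k. As a thinly supported default, expect plain TIR1 to sacrifice about a third of the baseline and clear nuclei within half an hour. Expect the fusion to preserve the baseline but need roughly two hours.

Measure both quantities in arrested cells with 1 mM NAA, treating the receptor-free strain too. Use plain TIR1 if uninduced cells replicate normally. Otherwise, try the fusion with longer treatment. Interpret DNA content only after confirming depletion.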